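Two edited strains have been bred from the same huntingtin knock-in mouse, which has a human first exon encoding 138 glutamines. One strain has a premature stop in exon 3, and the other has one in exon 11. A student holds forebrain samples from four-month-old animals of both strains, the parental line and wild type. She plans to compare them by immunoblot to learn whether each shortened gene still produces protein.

A band's intensity can be represented roughly as:

Signal = amount × soluble fraction × membrane retention × antibody response + background.

An empty lane implies little protein only when the other three factors are adequate. Securing each term gives the protocol.

1. **Antibody response matters most.** A long repeat ought to favor 1C2, but its response to endogenous exon 1-sized huntingtin can be too weak to see. Choose mEM48, which shows both the soluble species and aggregates. Verify that both strains preserve its site following the human proline-rich stretch. Begin at 1:50 and adjust using positive and wild-type samples.
2. **Retention depends on the membrane.** Choose nitrocellulose. Visible large huntingtin on PVDF gives no assurance that the small fragment was retained.
3. **The soluble fraction falls with age.** Four months is within the useful window of two to four months. To see the aggregated remainder too, sonicate in RIPA plus protease inhibitors, load whole lysate and transfer the stacking region.
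4. **Signal must be read at the right position.** On a 4-20% Tris-glycine gel, this repeat puts the fragment around 50 kDa, about double its calculated mass. Tris-acetate can put it near 100 kDa. Locate it with exon 1 transgenic brain of similar repeat length on the same gel, expecting a far darker band.
5. **Background must be excluded.** Mouse antibody heavy chain also runs at 50 kDa, so require the band's absence from wild type.
6. **Amount includes processed products.** Cleavage and incomplete splicing can give both strains the same small band, with no visible longer product. Both should lack the parental line's full-length mutant protein and ladder of larger fragments. Distinguish their stops by sequencing.

Evidence for the first two choices is narrow, and findings elsewhere are mixed. Test those terms directly by splitting parental lysate across both membranes and probing with each antibody.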